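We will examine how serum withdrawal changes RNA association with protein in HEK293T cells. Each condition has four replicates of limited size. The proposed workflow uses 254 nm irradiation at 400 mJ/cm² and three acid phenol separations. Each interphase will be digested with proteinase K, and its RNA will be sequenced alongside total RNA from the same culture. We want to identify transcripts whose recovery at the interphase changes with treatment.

We will keep UV crosslinking as proposed and apply the same dose to every sample. Irradiation becomes a bottleneck when the goal is to identify proteins from scarce material or after a second enrichment. It appears to link only a small fraction of bound protein molecules, and in those experiments 0.1% formaldehyde for 10 minutes gives a much better yield. Here the proteins are digested away and RNA is the measured material. A few crosslinks can carry a transcript to the interphase, so low protein yield gives us no reason to switch.

Cells will be irradiated on ice after removal of the medium, and both conditions will be extracted together. An unirradiated control will show which transcripts reach the interphase without crosslinking.

For each transcript, we will model interphase and total counts together and test whether their ratio changes with serum withdrawal, controlling the false discovery rate at 5%. This separates altered recovery from altered expression. We will report changes in transcript capture without inferring how much protein is bound or which proteins are responsible.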